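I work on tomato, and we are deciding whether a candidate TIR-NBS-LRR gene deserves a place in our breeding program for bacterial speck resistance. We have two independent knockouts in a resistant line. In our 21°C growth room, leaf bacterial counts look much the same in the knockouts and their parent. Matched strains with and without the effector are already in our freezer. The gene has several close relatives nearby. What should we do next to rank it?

Repeat the comparison at slightly higher temperatures before you downgrade this gene. Backup resistance can fail with less warmth than the receptor itself, so one cool room can make a valuable gene look unnecessary. In Columbia Arabidopsis, plants lacking RPS4 can be normally resistant at 22°C and fully susceptible at 24°C, partly because the accession-specific gene SNC1 covers for it in the cool. Findings differ among labs even there, so you must find out whether tomato has any such window.

1. Raise and inoculate the parent and both knockouts at, say, 21°C, 23°C and 25°C. Record canopy temperature, and keep light and humidity unchanged.
2. Give every line both strains. Protection is the mean log10 count without the effector minus the mean with it.
3. At each temperature, subtract knockout protection from parental protection.

A gap that opens while the parent stays protected shows a contribution that your room concealed, and you should confirm it independently. If the parent loses protection, suspect too much heat or a failed assay. If no gap appears, test those relatives, since some backups survive warming.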